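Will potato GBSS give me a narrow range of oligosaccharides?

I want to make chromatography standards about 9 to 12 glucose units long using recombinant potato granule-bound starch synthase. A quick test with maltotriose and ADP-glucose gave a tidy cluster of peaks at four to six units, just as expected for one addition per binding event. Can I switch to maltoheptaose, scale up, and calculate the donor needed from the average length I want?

Run a pilot first, because your test never reached the lengths you want. The barley counterpart also looks distributive on short chains, yet it accumulates the seven-unit product and seems processive from about eight, where it works around three times faster. Similar behavior would leave you with unused maltoheptaose and a broad smear. That picture is indirect and may not hold for potato.

Measure relative rates, k, on each available length at the same subsaturating molarity. Then run maltotriose beside an acceptor past any jump, probably eight to ten units, using 5 mM acceptor and 7.5 mM ADP-glucose. Take samples from very low conversion, and stop before donor exhaustion lets the reverse reaction reshuffle lengths.

Calculate the one-addition expectation for molar concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), and compare both reactions with it at matching glucose incorporation. If the long acceptor gives an extra early tail, extrapolate its multiply extended product fraction to zero conversion. A value above zero points to processivity. In that case, adjusting the donor will not remove the tail, so plan on fractionating.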